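How much does a ruined enzyme tell you about the piece you removed? Deleting a DNA polymerase's flexible loop can nearly abolish activity simply because the cut includes one hinge residue that contacts DNA. Put that residue back and activity returns. Any large alteration can conceal a small, unintended one that explains the result.

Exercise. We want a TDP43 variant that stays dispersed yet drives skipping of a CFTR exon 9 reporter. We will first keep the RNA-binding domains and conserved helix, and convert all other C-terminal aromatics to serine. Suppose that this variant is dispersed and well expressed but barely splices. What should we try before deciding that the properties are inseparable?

Solution. The boundaries of this alteration were drawn around known functional elements, on the assumption that everything else does one job. Unrecognised contributors then disappear with the intended target, making it look indispensable. The counterparts of the hinge are two tryptophans beside the helix, and overlooking them would mean abandoning an achievable design. They lie in disordered sequence, however, so sorting residues by type is more useful than trimming endpoints.

The tryptophans support splicing despite being unnecessary for droplets, and an intact helix cannot compensate for them. Restore both, along with the tyrosine, leaving only the phenylalanines changed to serine. This variant splices nearly normally without condensing. Verify reporter activity at matched expression, and check that purified protein stays soluble at 8 micromolar, above the physiological level of roughly 5. Repeat with RNA, since low concentrations can restore slight condensation.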